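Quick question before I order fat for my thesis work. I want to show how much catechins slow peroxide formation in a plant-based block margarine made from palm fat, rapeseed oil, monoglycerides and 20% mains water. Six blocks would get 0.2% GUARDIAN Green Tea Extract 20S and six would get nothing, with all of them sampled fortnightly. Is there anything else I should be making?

Yes, you need an acidified control. That extract takes this margarine's water phase from nearly pH 8 to just above 4, even though catechins themselves are barely acidic. Your two groups would therefore differ in pH as well as antioxidant content.

Dissolve your lot at 10 g/L in your mains water and measure its pH beside the untreated water. Expect a steep fall, its size depending on the water's alkalinity. Order enough fat for six more extract-free blocks, acidify their water to your reading, and judge the extract against those.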